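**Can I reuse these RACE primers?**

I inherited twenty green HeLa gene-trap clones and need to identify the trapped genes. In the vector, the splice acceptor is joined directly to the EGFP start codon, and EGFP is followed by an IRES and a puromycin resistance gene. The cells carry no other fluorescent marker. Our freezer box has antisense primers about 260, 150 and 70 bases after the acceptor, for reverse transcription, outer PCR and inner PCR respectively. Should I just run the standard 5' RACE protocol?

Yes, use them as they are. Priming near the acceptor is risky when an IRES or long linker lies between it and the reporter, because splicing to a cryptic site farther along can remove the primer sites while sparing fluorescence. Your EGFP begins right at the acceptor, with the IRES behind it, so all three primers already bind coding sequence that a green-producing message must keep. Run the usual nested reactions, sequence the products, trim the vector and map the host exons. Then confirm each insertion by genomic flanking PCR.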